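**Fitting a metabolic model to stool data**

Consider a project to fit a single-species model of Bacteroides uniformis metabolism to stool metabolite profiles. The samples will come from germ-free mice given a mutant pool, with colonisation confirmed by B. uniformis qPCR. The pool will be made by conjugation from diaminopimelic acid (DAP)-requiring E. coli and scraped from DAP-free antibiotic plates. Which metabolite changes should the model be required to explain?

Fitting could assign another organism's chemistry to Bacteroides. Similarly selected Bilophila libraries made with MFDpir can give stool containing E. coli DNA, which in this author's view reflects surviving donor. Recipient-specific qPCR cannot reveal it. First culture inoculum and stool aerobically, with and without DAP, alongside a donor control, and screen colonies for a donor marker. If both are negative, record the detection limit and fit the model. If E. coli is present, report a mixed exposure and fit only those changes reproduced with a pure B. uniformis inoculum.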